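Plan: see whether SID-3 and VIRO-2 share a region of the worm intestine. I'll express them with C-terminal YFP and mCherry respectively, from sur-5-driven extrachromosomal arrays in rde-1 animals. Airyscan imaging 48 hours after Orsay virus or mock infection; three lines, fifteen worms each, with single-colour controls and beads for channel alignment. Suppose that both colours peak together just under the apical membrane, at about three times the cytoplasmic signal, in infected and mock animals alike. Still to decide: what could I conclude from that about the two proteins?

Airyscan maps each fluorophore at roughly 150 nm lateral resolution, enough to distinguish a subapical layer from bulk cytoplasm but far larger than a protein complex. The single-colour controls cover bleed-through, and the beads cover channel offset. The sur-5 promoter determines which cells express the fusions, without directing them anywhere within a cell.

Could the bulky tags be disrupting the proteins? A fusion that had misfolded or lost its targeting would most likely be diffuse, degraded or aggregated. For the tags to create this pattern, two different fusions would have to be misdirected to the same narrow layer across three lines, which is unlikely. A tag could impair activity while sparing localisation, but my question is only about location.

I could therefore conclude that tagged SID-3 and VIRO-2 share the subapical region of intestinal cells, each enriched about threefold over cytoplasm. That localisation does not require infection and is not detectably changed at 48 hours. It places them where they could work together, without establishing that they bind.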